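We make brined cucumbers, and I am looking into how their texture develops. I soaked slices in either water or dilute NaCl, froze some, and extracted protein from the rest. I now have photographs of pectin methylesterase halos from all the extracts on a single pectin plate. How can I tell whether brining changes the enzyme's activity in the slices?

Each halo forms as enzyme removes methyl groups under the plate's ionic conditions. The brine's conditions were lost during extraction, so your photographs could miss salt stimulating the enzyme already there.

Re-extract frozen slices using 500 mM KCl without NaCl. Divide each preparation equally between an unsupplemented gel and gels spanning your brine's NaCl concentration, then compare its halo areas.

Do not assume that cucumber responds as seedlings do. Check whether pectin from brined slices is less methylesterified than pectin from water-soaked slices, for example by looking for stronger 2F4 antibody binding.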